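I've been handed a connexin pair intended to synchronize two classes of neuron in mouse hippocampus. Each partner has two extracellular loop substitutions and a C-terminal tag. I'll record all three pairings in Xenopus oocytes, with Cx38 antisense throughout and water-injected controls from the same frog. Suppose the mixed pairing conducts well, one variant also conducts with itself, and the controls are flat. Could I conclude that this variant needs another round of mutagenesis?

Most people would first blame the frog's own connexin, but antisense and flat controls from the same batch make that unlikely.

So I'd believe the current. My difficulty is that I'd be measuring in one kind of cell and passing sentence for another. An interaction assay reports on a protein together with its surroundings, and a sound result may not survive a change of surroundings. Repeating it in the same host can't tell me whether it will.

Here the oocyte is speaking for a mouse neuron. If it overstates self-coupling, I'll call a usable pair leaky, and may mutate away the partner docking I wanted.

An engineered connexin can indeed self-couple in oocytes while showing no detectable self-coupling in mammalian cells or animals. Nobody knows why, and with only one variant as precedent, I can't assume mine is clean. I could conclude only that it needs a mammalian test.

I'll score docking by flow cytometry in HEK293FT cells, testing each variant against itself, its partner, Cx36 and Cx43, with about six replicates and known incompatible controls. I'll check that both reach the membrane. Then I'll dual patch Cx43/Cx45 knockout cells, starting with ten pairs per condition. If the partners couple and both self pairings stay at the untransfected background, with uncertainty tight enough to exclude meaningful leakage, the pair advances. I'll return to mutagenesis only if unwanted coupling shows up in these cells.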